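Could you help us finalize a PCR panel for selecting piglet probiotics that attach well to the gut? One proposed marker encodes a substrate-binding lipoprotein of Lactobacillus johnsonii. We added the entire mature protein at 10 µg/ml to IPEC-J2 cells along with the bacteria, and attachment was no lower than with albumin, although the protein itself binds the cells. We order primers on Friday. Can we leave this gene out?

Keep it for now, because that assay cannot exclude it. Your protein may reattach to bacteria and anchor them to the cells, concealing competition or even multiplying adhesion. Check for bacterial binding by flow cytometry, with an antibody-only control. If you find it, make the substrate-binding domain alone and confirm that it binds IPEC-J2 cells but not bacteria. Repeat with that domain at saturation, the entire protein and albumin in parallel. Let the domain guide your decision: inhibition favors keeping the marker, while no change calls for another cell line.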